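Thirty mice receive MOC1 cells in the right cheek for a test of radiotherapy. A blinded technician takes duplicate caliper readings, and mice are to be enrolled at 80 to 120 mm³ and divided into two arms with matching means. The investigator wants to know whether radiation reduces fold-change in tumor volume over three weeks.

**1. Do matching means show that the arms start with equal tumors?**

They do not. Calipers include the muscle around a small cheek tumor, so 100 mm³ may represent almost no tumor, however carefully it is read. The inflated baseline also shrinks fold-change.

**2. How should baselines be obtained?**

Take CT scans before allocation. Have software align each head with its mirror image using bony landmarks, subtract the healthy side, and total the excess tissue. Check the overlays, and rescan some mice to estimate error. Enroll well above that error and the detection floor, randomize within blocks of imaged volume, and calculate fold-change only between scans. Because the supporting evidence is limited, find your own detection floors by measuring tumor-free cheeks blind with both tools.

**3. What if no scanner is available?**

Randomize on a fixed day after implantation and drop fold-change. Compare later absolute volumes or time to a large threshold, concealing treatment and previous readings from the technician. This option rests on reasoning and has not been tested.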